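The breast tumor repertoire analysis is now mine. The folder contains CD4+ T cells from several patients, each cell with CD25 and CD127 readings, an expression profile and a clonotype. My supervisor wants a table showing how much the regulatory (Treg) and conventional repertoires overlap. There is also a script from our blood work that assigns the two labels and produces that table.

A quick run of that script could report sharing between lineages in a patient who has none. It would call CD25+CD127+ cells conventional, yet in breast tumors they can look like activated Tregs and hold many Treg clones.

I need three labels, then: CD25-negative, CD25+CD127-low and CD25+CD127+. I won't delete the third group, because it might be an intermediate.

Evidence for its Treg-like identity is thin, so I'll check cell by cell against both other groups in each tumor. I expect FOXP3, CTLA4, CCR8 and LAYN, plus activation genes such as TNFRSF9. Strong TCF7, CD40LG and ANXA1 without those would change my mind. I'll also flag FOXP3-poor, CXCL13-rich cells inside the Treg gate.

Each patient's row gets three Morisita–Horn values, calculated from paired clone frequencies a and b as 2Σab/(Σa² + Σb²). I'll add the clones found in every group, the proportion of Tregs sharing clones with each other group, and sort impurity for comparison. The old script's answer goes in a sensitivity column, and I'll make no claim about direction of conversion.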